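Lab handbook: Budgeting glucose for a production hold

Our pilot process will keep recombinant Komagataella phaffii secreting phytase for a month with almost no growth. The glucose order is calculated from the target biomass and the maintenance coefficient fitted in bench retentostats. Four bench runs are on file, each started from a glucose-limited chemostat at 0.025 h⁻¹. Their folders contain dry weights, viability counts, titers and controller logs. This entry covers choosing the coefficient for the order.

1. Look up each chemostat's duration. Even after steady state, roughly an extra week can nearly double subsequent maintenance, and that share of your budget, while lowering viability.
2. Keep different durations separate, because averaging mixes cultures that may have adapted differently.
3. Budget from runs switched at steady state near seven volume changes (280 hours). Give the pilot that same limit so the coefficient applies.
4. Before allowing longer, compare replicated runs at both durations, because the evidence covers one strain and establishes no safe cutoff.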